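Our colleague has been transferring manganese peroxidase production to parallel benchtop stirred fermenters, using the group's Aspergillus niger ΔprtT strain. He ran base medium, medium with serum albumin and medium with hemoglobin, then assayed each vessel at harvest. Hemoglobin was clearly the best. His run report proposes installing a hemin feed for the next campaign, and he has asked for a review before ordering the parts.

Run vessels with 5 g/L soy protein and with 7.5 g/L skim milk before building the feed. These heme-free supplements can deliver hemoglobin's whole benefit, including in hosts lacking prtT, whereas hemin may deliver none. Albumin captures so little of the benefit that comparing it with hemoglobin can suggest a heme requirement where there is none.

Add the soy and milk from 50 g/L stocks given 15 minutes in the autoclave. Keep a base-medium vessel and protein-matched hemoglobin references, filtering the hemoglobin in after sterilization. Use 5 g/L casamino acids in all vessels, and replace the single harvest assay with four daily samples.

For each time point, subtract blanks and report (candidate − base)/(hemoglobin − base). Anything approaching or exceeding one means that this titre needs no heme feed.

The supporting evidence comes from flasks, and other groups' results vary, so verify it in these fermenters. Include freshly made hemin with and without protein, and order the parts only if it raises activity. Tune stirring separately, since vigorous agitation may lower the yield.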